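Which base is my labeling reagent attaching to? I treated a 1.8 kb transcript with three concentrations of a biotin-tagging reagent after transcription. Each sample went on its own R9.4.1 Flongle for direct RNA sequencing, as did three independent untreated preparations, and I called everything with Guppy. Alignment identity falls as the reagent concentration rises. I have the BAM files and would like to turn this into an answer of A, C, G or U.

**Best answer:** Most people would first total the mismatches under each reference base and pick the biggest riser. That shows dose response, but it can point to U even when the tag is on C. Your Flongle has the same pore as other R9.4.1 flow cells, and with Guppy, U is already the least reliable call. Subtracting an overall baseline won't help, because the added errors themselves land on U.

Work site by site instead:

1. Calculate mismatches / (matches + mismatches) at every position.
2. Subtract that same position's mean untreated rate. This is the essential step.
3. Use the spread among untreated preparations to choose a noise threshold and minimum coverage, especially given Flongle's low yield.
4. Rank the differences and count reference bases in the top and bottom 5%, about 90 sites each.
5. Look for a base enriched at the top over both the bottom and the whole transcript.

The enrichment should survive other cutoffs and vanish between untreated samples. Evidence for this approach is narrow, so try a known standard with your tag too.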